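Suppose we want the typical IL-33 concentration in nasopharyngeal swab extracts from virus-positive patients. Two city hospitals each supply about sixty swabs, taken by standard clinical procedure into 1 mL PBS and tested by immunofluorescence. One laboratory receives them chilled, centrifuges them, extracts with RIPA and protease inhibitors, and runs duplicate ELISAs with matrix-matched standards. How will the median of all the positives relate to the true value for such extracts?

If this median turned out wrong despite tight duplicates and good standard curves, I would look before the plate, because standards added to matrix never experience collection, transport or extraction.

My first thought is that IL-33 could change in transit. Once released, it oxidizes and can be cleaved, and an ELISA may recognize those forms less well. Inhibitors added at extraction cannot undo that. However, much of the IL-33 in a swab should be inside epithelial nuclei, where it is relatively protected, and chilling slows these reactions. Substantial loss would have to affect many specimens to move the median far. I would expect that after warm or prolonged storage, but nothing here suggests either.

Next I wonder about cell yield. Harder swabbing collects more epithelium, and immunofluorescence uses some cells, so the hospitals could supply different amounts of IL-33 from similar patients. That would matter if one site systematically collected much poorer specimens. Both use the standard procedure and the same volume, though, and ordinary variation in yield is part of the quantity I want. The target is the concentration in these extracts, so I need not recover the concentration in undiluted secretions. With one laboratory processing everything and matched standards accounting for RIPA's effect on the assay, I see no particular reason for a large offset.

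I therefore expect the pooled median to lie close to the true typical value for such extracts, within ordinary sampling and assay error, although individual values will probably vary widely. I would report it per millilitre of extract, with its confidence interval and the extraction volume.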